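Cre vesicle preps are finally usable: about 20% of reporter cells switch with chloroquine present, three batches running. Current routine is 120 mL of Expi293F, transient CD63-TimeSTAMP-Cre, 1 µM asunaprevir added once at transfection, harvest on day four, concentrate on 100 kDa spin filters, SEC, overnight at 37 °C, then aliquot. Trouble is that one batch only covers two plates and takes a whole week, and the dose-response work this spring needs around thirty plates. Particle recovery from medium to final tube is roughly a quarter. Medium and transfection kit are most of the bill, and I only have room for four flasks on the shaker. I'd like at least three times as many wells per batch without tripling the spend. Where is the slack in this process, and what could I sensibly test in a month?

Your cheapest gains are recovery and assay size. Doubling recovery and halving the material per well gives four times the wells from the same flasks.

1. In week one, count particles after each step. I suspect the spin filters, so compare gentler concentration on regenerated cellulose with 300 kDa tangential flow, if you can borrow it. Store in low-binding tubes with PBS, 25 mM HEPES, 25 mM trehalose and 0.2% albumin. Cleavage seems to stop once EVs are isolated, so drop the overnight at 37 °C if a split batch performs equally without it.
2. Meanwhile, try half-area or 384-well plates, which need two to four times less material than standard 96-well plates.
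3. In week two, compare your routine in 30 mL cultures against omitting asunaprevir, adding VSV-G plasmid at 10% of total DNA, and substituting PEI (1 µg DNA per mL, 3:1 PEI to DNA). Asunaprevir can leave Cre tethered even after purification, and cleavage appears slow enough to allow loading without it, though the gain over your single low dose is uncertain. PEI cuts cost. VSV-G could give the largest gain through endosomal escape, provided your study allows a fusogen.
4. In weeks three and four, combine the winners and run two full batches.

Judge everything by wells reaching 20% switching per unit cost. Also blot equal particle numbers, and if free Cre stays low without the drug, consider a DnaB mini-intein linker.

At six plates per batch, you need five batches. Pool them and freeze single-use aliquots at −80 °C so your curves share one stock.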